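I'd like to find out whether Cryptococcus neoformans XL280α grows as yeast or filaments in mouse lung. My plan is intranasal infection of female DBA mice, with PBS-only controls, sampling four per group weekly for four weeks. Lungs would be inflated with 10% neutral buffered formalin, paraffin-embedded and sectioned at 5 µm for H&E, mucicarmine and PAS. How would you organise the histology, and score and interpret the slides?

Each fungal cell passes through inflation, fixation, embedding and sectioning before being counted. Inflation can move free cells along airways, so it should be gentle and without prior lavage. Processing shrinks capsules and can collapse yeasts into crescents, but a false filament would require a long, continuous, parallel-sided wall, which shrinkage cannot create.

Sectioning could cause the opposite error, because a hypha cut transversely at 5 µm looks round. Hiding substantial filamentation would require nearly every hypha to be cut that way, which is implausible in lung. Adjacent sections will resolve doubtful profiles.

The plan is therefore suitable. Sample every lobe at about three separated levels, using consecutive sections for H&E (inflammation), PAS (wall shape) and mucicarmine (capsule). Count on PAS so that poorly encapsulated forms are included. In systematically chosen fields, classify roughly 200 organisms per mouse, where available, as yeast, enlarged yeast, constricted pseudohyphae, septate hyphae or indeterminate. Report proportions by mouse and week, grading burden and inflammation separately against the PBS lungs.

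Expect predominantly encapsulated, narrow-budding yeasts, because host conditions suppress the filamentation XL280α shows in culture. Occasional elongated forms confirmed across sections should count as real, while finding none means that filaments were rare or absent at those times.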